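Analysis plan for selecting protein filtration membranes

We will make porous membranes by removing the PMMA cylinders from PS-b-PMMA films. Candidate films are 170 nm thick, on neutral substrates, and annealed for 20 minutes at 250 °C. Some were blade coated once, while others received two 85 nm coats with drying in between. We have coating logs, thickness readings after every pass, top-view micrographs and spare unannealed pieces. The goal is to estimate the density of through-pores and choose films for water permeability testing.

Films will be grouped by coating history before pores are counted. Through-pores require continuous cylinders, and equal thickness does not ensure equal orientation. Successive coats apparently microphase-separate before their boundary heals, and that early orientation can outlast the anneal.

1. We will confirm that thicknesses are roughly additive, indicating that the first coat survived.
2. We will anneal and image a lone 85 nm coat. If its cylinders stand vertically, our working prediction is that both layers will do likewise, register and fuse. Layering can also favor horizontal cylinders, so this needs checking.
3. We will quench both film types below the glass transition after about 5, 60, 300 and 1200 seconds. Persistent differences will suggest kinetic trapping.
4. We will infiltrate the PMMA with metal oxide, remove the polymer and inspect cross-sections. Seamless films will stay in their original groups.
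5. For each group, we will multiply surface cylinder density by the fraction spanning the film, and rank candidates on that estimate.

Evidence for the orientation effect is qualitative, so flow measurements must confirm the ranking.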